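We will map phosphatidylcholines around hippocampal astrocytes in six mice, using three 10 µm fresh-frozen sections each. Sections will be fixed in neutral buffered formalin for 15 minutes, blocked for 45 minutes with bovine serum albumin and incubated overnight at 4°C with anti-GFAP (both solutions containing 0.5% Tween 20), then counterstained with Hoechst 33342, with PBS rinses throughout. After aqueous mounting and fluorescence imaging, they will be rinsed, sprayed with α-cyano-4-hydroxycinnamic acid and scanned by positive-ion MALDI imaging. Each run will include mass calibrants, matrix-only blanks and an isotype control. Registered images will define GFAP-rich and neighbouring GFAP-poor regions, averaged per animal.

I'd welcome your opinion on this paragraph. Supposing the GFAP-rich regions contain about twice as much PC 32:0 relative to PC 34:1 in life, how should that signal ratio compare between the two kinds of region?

Let's follow the lipids through the staining. Formalin crosslinks proteins, but phosphatidylcholines have no reactive amine and remain extractable. Brief fixation and PBS alone would largely preserve them. However, we then soak a 10 µm section overnight in 0.5% Tween 20, roughly seventy times its critical micelle concentration. We should expect extensive extraction and some redistribution, even at 4°C.

Could taking a ratio rescue us? Only if enough of both lipids stayed in place, with comparable relative losses across regions, and saturated PC 32:0 needn't extract like PC 34:1. Residual Tween also ionises readily, suppressing lipid signals and adding polymer peaks 44 Da apart. Our calibrants, matrix blanks and isotype control wouldn't measure these losses.

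So we shouldn't expect to recover the twofold difference. We will most likely see weak or absent PC peaks in both regions and an uninterpretable ratio. We should rewrite the paragraph to run MALDI on the fresh-frozen sections first, then remove the matrix, fix, stain for GFAP and register the images. Comparing adjacent untreated and stained sections would show the extent of the loss. With MALDI first, the ratio should approach twofold higher in GFAP-rich regions, provided our pixels resolve them.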